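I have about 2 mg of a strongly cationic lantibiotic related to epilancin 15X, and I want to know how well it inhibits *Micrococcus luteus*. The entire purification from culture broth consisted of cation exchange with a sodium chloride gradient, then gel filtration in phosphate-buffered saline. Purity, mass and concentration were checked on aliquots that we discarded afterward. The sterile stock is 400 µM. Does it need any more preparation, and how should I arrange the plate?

Your stock is ready to use. Peptides of this family need extra preparation when they have met trifluoroacetic acid, usually during HPLC, because retained trifluoroacetate can raise their apparent MICs. That is when you would freeze-dry three or more times from 2 mM HCl. Yours was purified entirely in salt buffers, so the treatment has no purpose here.

Dilute the stock tenfold in broth and make a twelve-point twofold series, leaving 50 µL in each well. Add 50 µL of cells at twice your standard final inoculum. The peptide will then span 20 to roughly 0.01 µM. Run the series in triplicate, alongside uninoculated broth, untreated cells and cells given the same amount of saline buffer as the top dose.

Incubate under your usual *M. luteus* conditions, and take the lowest concentration that prevents visible growth as the MIC. Confirm it with a fresh culture on another day, accepting a one-well shift as normal. If the controls behave, report the value as measured.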